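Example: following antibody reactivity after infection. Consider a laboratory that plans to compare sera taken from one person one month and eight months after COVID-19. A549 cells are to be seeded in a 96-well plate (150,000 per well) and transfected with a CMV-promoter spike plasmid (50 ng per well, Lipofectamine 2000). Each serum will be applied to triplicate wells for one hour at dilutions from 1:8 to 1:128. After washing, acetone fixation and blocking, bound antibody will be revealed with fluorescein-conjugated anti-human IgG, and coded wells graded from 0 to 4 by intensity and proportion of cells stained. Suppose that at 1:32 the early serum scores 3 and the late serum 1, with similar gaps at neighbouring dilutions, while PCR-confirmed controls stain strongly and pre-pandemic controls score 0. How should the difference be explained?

The natural explanation is that this person's anti-spike IgG declined between the first and eighth months. The short-lived plasma cells generated during infection die off, their antibody is cleared, and a smaller population of long-lived cells maintains a lower level.

Staining also depends on how much spike the cells express, so could the late serum simply have met poorly transfected cells? For that to explain the result, its wells would have to be consistently worse across triplicates and across several dilutions. Yet both sera are tested on the same plate of cells, transfected in the same way before any serum is added. Well-to-well variation would scatter the scores in both directions, and a generally poor transfection would weaken both sera and the positive controls. It would not plausibly produce a repeated two-grade gap in one direction.

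The difference therefore reflects waning spike-binding IgG. The late serum remains reactive above the pre-pandemic controls, although the grades are ordinal, so a change from 3 to 1 does not mean a threefold fall.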